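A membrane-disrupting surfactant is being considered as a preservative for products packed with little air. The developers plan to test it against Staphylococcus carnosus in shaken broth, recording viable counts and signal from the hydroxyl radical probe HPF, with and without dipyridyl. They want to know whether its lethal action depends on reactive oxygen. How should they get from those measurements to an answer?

Start with what a count represents. Let S be the fraction surviving the surfactant, and define R = S with dipyridyl / S without it. R captures everything the chelator does to treated cells. Reading R ≤ 1 as evidence against radicals assumes that dipyridyl removed them and added no harm.

That assumption can fail. In an E. coli strain in aerated rich broth, dipyridyl leaves roughly 10 to 50 times fewer survivors of membrane-active SM10, and increases HPF and DNA break signals. Alone, it neither lowers counts nor raises HPF signal, so testing it separately cannot reveal the interaction. The picture is mixed across laboratories and agents, and the direction in S. carnosus must be measured. The steps follow from this.

1. To expose an interaction, test solvent and surfactant at 0, 250 and 500 µM dipyridyl in three independent cultures.
2. To assess suppression, measure HPF alongside counts and subtract matching no-dye readings. Solvent-treated cells define the baseline.
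3. If R is clearly below 1, or fluorescence does not fall, discard dipyridyl as a radical test. If R exceeds 1 and fluorescence falls, radicals may contribute. An R near 1 suggests they are dispensable only when fluorescence returns to baseline.
4. Because rescue cannot establish necessity, also compare killing and fluorescence with and without oxygen, omitting chelator. For the anaerobic arm, inoculate sealed vials of argon-purged broth from anaerobic starters. Include an obligate aerobe to reveal leaks.
5. Because oxygen removal also alters metabolism, take reduced killing as merely suggestive. Persistent killing supports a firmer inference, since a process cannot require something it proceeds without, even if that thing contributes in air.

If the aerobe fails to grow, little signal remains and killing persists, the developers should conclude that reactive oxygen is not required and proceed to testing in the packaged product.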